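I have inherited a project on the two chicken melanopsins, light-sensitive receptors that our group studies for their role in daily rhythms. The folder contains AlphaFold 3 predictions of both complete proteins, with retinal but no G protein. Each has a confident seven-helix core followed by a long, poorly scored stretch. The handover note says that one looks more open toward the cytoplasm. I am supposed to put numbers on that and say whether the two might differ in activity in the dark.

First I need to predict both proteins again from sequences that stop just past helix 8. AlphaFold 3 can tuck a floppy tail into the cavity meant for G protein and arrange the helices around it, however low the tail scores. Since these tails differ, I could mistake a difference in insertion for a difference between the cores. Hiding them in the viewer would move no helix back.

I will choose equivalent boundaries from opsin structures and the fall in pLDDT, then run 20 seeds of five models each. Helix 8 must still fold, and moving the cut a few residues should leave the answer alone.

I don't know how often insertion happens in opsins, so I will count it in the old files. Then I will plot the 3.50 to 6.36 Cα distance against 5.58 to 8.47 for both old and new runs. If the gap between the proteins vanishes, the tails are implicated. If it survives, I have a hypothesis for a dark signaling assay, although training bias could also explain it.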